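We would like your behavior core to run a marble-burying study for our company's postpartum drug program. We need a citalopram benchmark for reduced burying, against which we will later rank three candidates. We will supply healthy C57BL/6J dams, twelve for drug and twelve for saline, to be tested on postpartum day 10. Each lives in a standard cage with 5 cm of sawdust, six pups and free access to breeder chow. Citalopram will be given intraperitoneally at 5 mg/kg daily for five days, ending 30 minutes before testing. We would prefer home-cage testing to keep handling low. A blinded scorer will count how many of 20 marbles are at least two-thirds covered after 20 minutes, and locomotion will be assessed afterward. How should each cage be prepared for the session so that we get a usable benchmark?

Your 5 cm of sawdust is deep enough for burying, and free access to chow makes hunger-driven digging unlikely. Blinding covers scoring bias, and the locomotion test should reveal gross sedation. The citalopram dose is plausible, though it may give only a partial effect.

The harder issue is that these cages contain a litter and a nest. The usual preparation, leveling the bedding and adding marbles, assumes that covered marbles reflect the same digging as in a mouse without pups. A dam may instead spend the session nursing, or cover marbles while piling sawdust around her young. If citalopram changes either behavior, the count could shift convincingly for the wrong reason, and a later locomotion test would not reveal it. A candidate that impaired nest care might even rank best.

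Removing the pups has its own cost, since separation can provoke searching and digging. However, it is brief, can be made identical across groups, and eliminates nursing and direct pup care during the test. Moving the dam to a fresh cage would add novelty and handling without avoiding that separation.

I would therefore keep each dam in her home cage and take the litter and nest out. Leave the pups with her after the last injection, then move them with the nest to a warmed container out of earshot five minutes before testing. Hold the dam briefly while you level the sawdust to 5 cm and set the marbles in an even four-by-five grid. Remove food and water for the 20 minutes, photograph the marbles for scoring, and reunite the family straight after the locomotion test. Use the same timing for all three candidates.

As one precaution, first run a few spare saline-treated dams this way on postpartum day 10, with video, to confirm that they dig and bury enough for a reduction to show.

I am fairly confident this will give an interpretable count, and moderately confident that 5 mg/kg will clearly lower it.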